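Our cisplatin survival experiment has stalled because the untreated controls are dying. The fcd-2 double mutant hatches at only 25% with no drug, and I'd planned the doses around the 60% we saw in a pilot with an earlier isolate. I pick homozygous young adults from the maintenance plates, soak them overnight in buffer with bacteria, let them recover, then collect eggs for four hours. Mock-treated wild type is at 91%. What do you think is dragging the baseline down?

My best bet is that the strain has deteriorated during maintenance. If your plates are homozygous stocks, a repair double mutant can accumulate damage with each generation, and your pilot may simply have used a fresher line. Wild type at 91% argues against a general handling problem, though the mutant could be more sensitive.

I'd consider these causes, in order:

- The mothers are too many generations homozygous. Thaw the earliest stock or rebuild the double, keep it balanced, and assay only first-generation homozygotes from heterozygous mothers. If it is already balanced, check that homozygotes haven't taken over the plates, since later generations also lose maternal rescue.
- The isolates differ genetically. This one may carry a harmful background mutation, or the earlier one may have had a suppressor or still been heterozygous at one locus. PCR both loci in each isolate, outcross two or three times, and compare independent lines.
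- The soak or maternal age affects the mutant disproportionately. Stage animals as L4s, use shallow, well-aerated liquid with enough food at 20°C, and allow about 24 hours of recovery. If soaking still hurts, use cisplatin plates.

To separate these, compare the current stock, its earliest freeze and the pilot isolate, each with and without the mock soak, alongside wild type. Use about ten individually plated mothers per condition, count eggs when you remove them, and score unhatched eggs 24 to 36 hours later, excluding unfertilised oocytes. Better hatching from the early freeze indicates deterioration, a persistent gap between isolates suggests background, and a drop only after soaking implicates the protocol.

If fresh, independent lines all give 25%, accept that as the real baseline. You can still run the experiment by normalising each genotype to its own mock control, scoring 500 or more eggs per dose across three repeats, and adding lower doses. Include both singles, and freeze plenty of the validated strain so each series starts from the same point.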